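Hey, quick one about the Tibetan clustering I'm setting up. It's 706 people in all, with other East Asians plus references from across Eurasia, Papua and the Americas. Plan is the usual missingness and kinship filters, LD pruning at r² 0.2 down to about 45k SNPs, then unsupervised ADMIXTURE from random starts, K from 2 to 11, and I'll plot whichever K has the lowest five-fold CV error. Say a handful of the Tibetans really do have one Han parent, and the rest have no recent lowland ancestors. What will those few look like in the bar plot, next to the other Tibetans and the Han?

The picture depends first on whether the selected K separates Tibetans from Han, since continental contrasts will use up the first five or so components. Tibetan–Han FST is roughly 0.01, whereas the detection threshold for 45,000 SNPs and a couple of hundred relevant people is roughly 0.0003. Cross-validation is more demanding than detection, but with Tibetans and lowland East Asians both well represented, and K extending to 11, it should retain the split.

A random start could settle on a local optimum. To erase the signal, though, it would have to merge two large, distinguishable groups, at a substantial cost in likelihood. Alternative solutions more often rearrange minor components, and keeping the best-likelihood run at each K handles this.

A child receives half its autosomes from each parent, so its expected bar is the average of theirs. Tibetans without recent lowland ancestors may still carry some Han-associated colour through older shared history. For illustration, if they show 20% and Han show 90%, the children will show about 55%. That 35-point shift far exceeds marker sampling noise of roughly two to four points. A handful of unrelated children is also unlikely to claim its own component.

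Those few should therefore stand out as mixed bars about halfway between their local Tibetan population and the Han, with clearly more Han-associated colour than their neighbours. The split will be close to 50:50 only if both parental groups appear nearly single-coloured.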